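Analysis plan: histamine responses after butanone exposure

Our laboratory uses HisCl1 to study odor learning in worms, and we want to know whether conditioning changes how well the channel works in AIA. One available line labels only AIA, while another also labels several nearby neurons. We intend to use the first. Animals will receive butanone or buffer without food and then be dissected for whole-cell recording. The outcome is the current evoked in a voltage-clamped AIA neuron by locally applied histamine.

We will proceed with the line confined to AIA. Such a choice can conceal a neuron's role when the outcome is behavior, because unsilenced cells may sustain learning. A behavioral study could therefore need a broader line, followed by removal of the channel from AIA to test for recovery. Our outcome is current across AIA's own membrane, which other neurons cannot supply on its behalf. Restricted labeling also makes the correct cell easier to find.

Each animal will contribute one recording, with holding voltage, solutions and histamine delivery kept constant. We will interleave treatments within each day, mask the experimenter to treatment, and fix exclusion limits for leak and access resistance in advance.

For each cell, we will subtract baseline current from peak current and divide by membrane capacitance. A linear model containing treatment and recording day will estimate the difference in current density, with a 95% confidence interval. Vehicle applications will check for delivery artifacts. Conclusions will concern channel function in AIA and will make no claim about whether learning requires the cell.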